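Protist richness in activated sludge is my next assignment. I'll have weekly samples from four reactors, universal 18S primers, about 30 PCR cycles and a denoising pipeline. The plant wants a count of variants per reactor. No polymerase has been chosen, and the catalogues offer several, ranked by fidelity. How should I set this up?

That ranking scores a single failure, while copying a mixture of similar sequences allows a second. Being best at avoiding one is no assurance about the other.

Besides miscopying bases, my PCR could extend one protist's unfinished strand on another's gene. Denoising removes most miscopied bases, but callers miss many such chimeras, so I'd overcount variants.

In bacterial 16S V4 work, fidelity fails to predict chimera rate: Q5 can give about nine times as many as the less accurate AccuPrime. The reason is unknown, so for 18S this is only a suspicion, and I can't borrow the ranking.

I'll mix cloned 18S genes of known sequence and amplify them, alongside sludge extracts, with AccuPrime, KAPA HiFi and Q5 at 25 and 30 cycles. After counting chimeras against the references, I'll choose on those counts, denoised errors and yield, using the fewest cycles that give enough product.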